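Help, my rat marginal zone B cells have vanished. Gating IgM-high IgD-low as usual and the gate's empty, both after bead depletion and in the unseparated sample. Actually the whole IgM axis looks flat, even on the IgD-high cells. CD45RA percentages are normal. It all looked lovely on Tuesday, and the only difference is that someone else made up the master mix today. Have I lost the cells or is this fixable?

Your cells are almost certainly there, and the anti-IgM was probably left out of the mix. IgD-high follicular cells should also carry IgM, and normal CD45RA argues against B cell loss.

- Restain leftover cells with Tuesday's anti-IgM vial at the usual dilution, for 20 to 30 minutes on ice. If the signal returns, restain the rest.
- Ask which vial and diluent went in. Anti-mouse IgM or the wrong conjugate could look identical, as could rat serum, whose IgM soaks up the antibody.
- If it stays flat, test the antibody on compensation beads and compare detector settings with Tuesday's, then try a fresh vial.

If no cells remain, CD45RA-positive IgD-low cells give a rough estimate, but include immature B cells unless you can exclude them with CD90.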